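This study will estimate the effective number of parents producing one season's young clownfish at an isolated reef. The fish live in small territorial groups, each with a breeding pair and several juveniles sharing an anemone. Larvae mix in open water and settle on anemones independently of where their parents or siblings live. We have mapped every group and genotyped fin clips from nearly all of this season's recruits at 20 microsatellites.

We will apply the standard sibship analysis to all recruits.

Spatial thinning of relatives is needed when dense sampling captures offspring still living in their natal territory. In that setting, the distance must match territory size and be checked against demography, since an overly wide one can lower the estimate. Here, larvae disperse and mix before settling, so the occupants of an anemone are not a family. Sibling frequency among recruits reflects real differences in parental success. We will therefore retain relatives and use no distance cutoff.

We will first remove duplicate samples and screen loci for null alleles and scoring errors. We will then run COLONY's full-likelihood method, allowing for mate replacement in the mating settings and supplying error rates from repeat genotyping. Three runs with different seeds will be used to assess convergence.

The report will give the estimate, its 95% confidence interval and the number of fish analysed. Because the recruits form a single cohort, we will describe the result as that season's effective number of breeders.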